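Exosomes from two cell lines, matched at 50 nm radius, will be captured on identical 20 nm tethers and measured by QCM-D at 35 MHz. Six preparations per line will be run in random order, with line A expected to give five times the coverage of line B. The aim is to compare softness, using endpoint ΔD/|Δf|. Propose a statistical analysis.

**Model answer.** The groups differ systematically in the quantity being divided by. Unless the numerator is proportional to it, the ratio will differ even when the null hypothesis is true. Plant hormone sensors give a comparable warning: their two-colour ratio can drop at the shoot's centre even in a control unable to sense hormone, though the reason there is unknown.

Here the reason is known. Tethered particles interact through the liquid even when sparse, and ΔD scales as roughly coverage^0.85 while |Δf| scales linearly. Identical exosomes would score about 20% lower for line A, and a t-test could wrongly declare them stiffer.

The response variable must therefore change. An extrapolated intercept, valid for directly adsorbed particles, would depend on the fitting window. After confirming log–log slopes near 0.85, calculate ln a for each preparation as the mean of ln ΔD − 0.85 ln |Δf| over binned binding-phase points. Compare the six values per line by Welch's test, and report the exponent, units and range.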